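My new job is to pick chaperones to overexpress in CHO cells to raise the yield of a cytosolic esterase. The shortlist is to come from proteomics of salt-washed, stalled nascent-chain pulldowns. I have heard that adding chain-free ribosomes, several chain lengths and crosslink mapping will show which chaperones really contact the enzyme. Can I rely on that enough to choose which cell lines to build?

Without those checks, I could rank a chaperone highly just for sticking to ribosomes. Human luciferase complexes retain roughly 0.2 Hsp70 per 60S after high salt, unchanged by length, with crosslinks to eL24. I can't assume that CHO cells and our esterase will match that, or that they will be clean.

The chain-free comparison tests the worry directly, so it comes first. I'll blot equally washed empty 60S, short and long complexes and reference 80S for each candidate and both subunits. Equal amounts per 60S would make background the likelier reading.

The rest is a serviceable approach, though another might do just as well. I'll normalise iBAQ values to the large-subunit mean, check chain and 40S content, compare lengths and map crosslinks. Real contacts can escape crosslinking, so I need esterase links elsewhere, say to uL29, before a negative counts. Even then, that chaperone might bind the esterase in cells and wash off.

I'll build lines and test yield first for candidates with length-dependent occupancy and direct esterase links. Flat, ribosome-only signals will earn no credit in the ranking.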